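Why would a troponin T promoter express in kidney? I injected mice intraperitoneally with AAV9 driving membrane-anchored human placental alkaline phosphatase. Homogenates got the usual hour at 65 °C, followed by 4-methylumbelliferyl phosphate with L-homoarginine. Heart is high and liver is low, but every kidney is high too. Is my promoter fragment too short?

That signal is probably the kidney's own phosphatase, which can stay highly active in mice despite both heat and L-homoarginine. Assay kidneys from several vehicle-injected mice alongside yours, because buffer blanks and liver cannot reveal this background. Calculate treated minus vehicle activity per milligram of protein, with a confidence interval, and stain both groups' kidneys beside a positive tissue. Similarly high readings with negative staining mean background, so exclude kidney and say why. Claim expression only for an excess confirmed by staining or reporter mRNA. Without those checks, report kidney as unresolved.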